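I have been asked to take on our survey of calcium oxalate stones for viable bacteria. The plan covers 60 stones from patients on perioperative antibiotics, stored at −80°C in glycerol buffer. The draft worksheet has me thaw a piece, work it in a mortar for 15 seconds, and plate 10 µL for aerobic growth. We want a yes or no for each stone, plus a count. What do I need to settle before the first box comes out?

The mortar step needs to go. I would be writing "no" for about a quarter of the stones that would grow after bead beating, and losing Gram-positives as well as Gram-negatives.

Why would they vanish? A single colony from 10 µL means 100 colony-forming units per mL, so some are probably borderline stones that fail to land a cell on the plate. But grinding also misses stones with tens of thousands per mL. For the remaining gap, beating might be freeing trapped cells, or the pieces cultured might differ in something like mass, and I have no reason to rank one above the other.

Each thawed piece therefore goes into a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline. I will confirm the machine's speed and unit, carry a buffer blank all the way to the incubator, identify even scanty growth, and multiply colonies by 100. I am changing the worksheet today to read, "Bead beat once for 15 seconds."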